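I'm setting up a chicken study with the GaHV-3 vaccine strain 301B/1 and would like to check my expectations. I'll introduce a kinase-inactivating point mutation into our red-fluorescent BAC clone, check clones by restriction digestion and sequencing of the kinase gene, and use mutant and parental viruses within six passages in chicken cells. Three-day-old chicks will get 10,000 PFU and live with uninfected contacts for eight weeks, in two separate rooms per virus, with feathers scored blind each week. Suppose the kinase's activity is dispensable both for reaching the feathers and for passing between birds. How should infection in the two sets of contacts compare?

Contact infection requires the virus to replicate in inoculated chicks, mature in feather follicle epithelium, leave in dander and establish itself after inhalation. Strain 301B/1 spreads naturally between chickens, so the parental virus should provide a working comparison. If kinase activity is unnecessary along this route, a difference would need another cause.

One candidate is an unintended change acquired during BAC manipulation or culture. Restriction digestion and sequencing of the kinase gene would miss a small lesion elsewhere, and functions needed for transmission, such as glycoprotein C, can be lost without harming growth in cells. Such a lesion would have to be present in the chosen clone or come to dominate the stock. With a shared parent and no more than six passages, that is unlikely. It would merit genome sequencing if the mutant unexpectedly failed to spread.

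Another concern is that eight weeks of shared housing could let both groups reach a plateau, concealing a modest difference in efficiency. Weekly scoring limits this problem because it also records onset, and two rooms per virus give some check on differences in ventilation and dust. Under the stated assumption, there is no substantial defect for a plateau to hide. The duration is also sufficient: shedding should begin at roughly two weeks, and contacts need roughly another two to three weeks to develop positive feathers.

The two sets of contacts should therefore become infected at similar rates and reach similar final proportions. As a rough estimate, red fluorescent feathers should appear in contacts from weeks three to five, following those of the inoculated birds, with most contacts positive by week eight. Some variation between rooms is expected, but the mutant should show no consistent delay or shortfall.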